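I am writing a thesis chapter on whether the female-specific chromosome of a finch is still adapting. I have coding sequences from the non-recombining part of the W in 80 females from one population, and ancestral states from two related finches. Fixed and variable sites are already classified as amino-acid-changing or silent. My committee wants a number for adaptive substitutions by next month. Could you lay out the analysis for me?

A quick estimate from variants at 15–75% could count harmful substitutions as adaptive. A sweep on the W fixes any weakly deleterious mutations on the winning chromosome. High-frequency polymorphisms reflect this relaxed constraint, so your main decision is whether to keep them.

1. Tabulate pA(i) and pS(i), the numbers of non-synonymous and synonymous derived variants carried by exactly i females.

2. Form three classes. With 80 birds, low is i = 1–11, medium is 12–60 and high is 61–79.

3. Compute R = ΣpA/(ΣpS + 1) for each class and for all polymorphisms together. In each class, also find WA and WS, the means of i × pA(i) and i × pS(i) across every i, including zeros.

4. Calculate D1 = R(low) − R(medium), D2 = WA(medium) − WA(high), and D3 = 2WA(high) − WA(medium) − WS(high) × R(all).

5. Bootstrap entire W sequences. Use percentile intervals for D1 and bias-corrected accelerated intervals for the other two.

6. Choose your window. Clearly positive D1, together with sweeps, points to hitchhiking, so use i = 12–79. Near-zero D1 with negative D2 and positive D3 points to competing beneficial mutations, which linger at high frequency, so use 12–60. Strongly negative D2 with zero or negative D3 points to background selection, whatever D1 says. Both windows can then underestimate heavily, so consider asymptotic McDonald–Kreitman extrapolation, which corrects for deleterious polymorphisms but not beneficial ones.

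7. Estimate a = kA − kS × PA/(PS + 1), where k counts fixed differences and P counts polymorphisms in your window. An error of 0.05 in the ratio moves a by 0.05 × kS.

8. Present both windows with their counts. D1 shows only susceptibility, so confirm that the 12–60 estimate is positive before invoking hitchhiking. If D1 and D3 are both large, the wider window's advantage is less certain.

This guidance rests on simulations of short, fully linked sequences at constant population size, and it gives directions of bias rather than correction factors. Selection on silent sites and demographic change were untested. Check your finches' history, because a bottleneck might resemble competition among beneficial mutations.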